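## Bright does not mean soluble

A fluorescent protein expressed in E. coli can glow brightly while most of it is insoluble. Bench experience is that extraction with the mild detergent reagent B-PER tracks true solubility, whereas sonication can carry more aggregated protein into the supernatant, making a poorly soluble protein look soluble. The size of the effect is uncertain, and results differ between labs, so check it on your own proteins. Your best bet today is B-PER without sonication, which is a workable screen, though not shown to be better.

This experience may not rest on like-for-like comparisons, so differences between samples could contribute. Sonication may break aggregates into particles too small to pellet. Alternatively, it may simply break more cells, in which case B-PER underestimates solubility.

## Screen with detergent

1. Grow replicate cultures with matched temperature, maturation time and freezing history. Include an empty vector and a soluble control such as mEGFP.
2. Add 4 mL of B-PER per gram of wet cells, vortex gently until fully resuspended, and rock for 15 minutes.
3. Save some total lysate, and spin the rest at more than 20,000 × g for 10 minutes.
4. Collect the supernatant, and resuspend the pellet to the same volume in B-PER.
5. Measure background-subtracted fluorescence in the supernatant (S) and pellet (P), diluting until readings are linear. Calculate the extracted fraction, S/(S + P), and confirm that S + P roughly matches the total.

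Unbroken cells also make a fluorescent pellet, so if the control extracts poorly, improve lysis for all samples, for example by freezing and thawing. Treat differences smaller than the variation between replicates as ties. Compare the fractions by SDS-PAGE too, because fluorescence misses dark, misfolded protein.

## Check it in your lab

Before ranking or rejecting candidates, split cultures of a few candidates and the control, lyse the halves with B-PER or sonication, spin identically and compare extracted fractions. If they agree, either method will do, but if a candidate gains from sonication, compare both supernatants by size-exclusion chromatography, where extra fluorescent aggregates favor B-PER and extra normal-sized protein suggests that B-PER under-extracts.

## How far it holds

Brightness despite poor solubility occurs with AausFP1 in NEB5a E. coli at 37°C. Check before relying on this screen with other detergents, hosts or protein families. Sonication remains suitable when you simply want to recover protein.

Protein purified from B-PER extracts can still run as large aggregates, so good extraction does not prove that a protein is monomeric. By default, screen with B-PER, treat the ranking as provisional, and confirm finalists by size-exclusion chromatography.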